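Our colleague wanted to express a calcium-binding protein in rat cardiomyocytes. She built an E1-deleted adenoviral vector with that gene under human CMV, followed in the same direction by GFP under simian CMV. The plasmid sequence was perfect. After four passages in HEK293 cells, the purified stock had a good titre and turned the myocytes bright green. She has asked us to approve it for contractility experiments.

Approval now could label a mostly GFP-only stock as a two-gene vector. Human and simian CMV are only about 61% identical, but they can still recombine during virus growth and remove the gene between them, almost completely within three passages. The shortened virus grows and glows while the plasmid stays correct, so all her checks would pass.

She should rebuild with human CMV and the unrelated EF1α promoter, using different polyadenylation signals, even if expression drops somewhat.

To judge the existing stock, she should digest DNA from purified virus beside the plasmid, with enzymes that release the calcium-binding protein gene as its own fragment. New bands and weakening of that fragment relative to backbone bands indicate deletion. She should then use qPCR to calculate (gene/backbone in virus) divided by (gene/backbone in plasmid), which gives the most that can be intact. Until then, she should assume that intact genomes may be a small minority.

The evidence covers few constructs and gives no general rate of loss, so the rebuilt vector needs the same checks.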